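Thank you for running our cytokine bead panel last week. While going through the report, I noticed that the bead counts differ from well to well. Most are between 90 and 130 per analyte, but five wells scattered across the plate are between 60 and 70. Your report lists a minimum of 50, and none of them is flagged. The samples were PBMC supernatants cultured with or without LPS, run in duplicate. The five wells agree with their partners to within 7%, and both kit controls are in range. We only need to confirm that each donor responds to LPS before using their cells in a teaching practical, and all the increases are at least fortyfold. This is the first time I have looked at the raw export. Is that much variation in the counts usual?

Yes, that much variation is entirely usual. Bead counts differ from well to well because of small differences in mixing, washing and how much the instrument draws up.

The concentration comes from the beads' median fluorescence, so the count only needs to be high enough to give a stable median. The minimum of 50 ensures that, and your five wells clear it. Their agreement with their duplicates to within 7%, together with the in-range kit controls, confirms that the readings are sound.

There is no need to exclude or rerun anything. Increases of fortyfold or more are far beyond assay variation, so all your donors clearly respond to LPS, and you can go ahead with their cells for the practical.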